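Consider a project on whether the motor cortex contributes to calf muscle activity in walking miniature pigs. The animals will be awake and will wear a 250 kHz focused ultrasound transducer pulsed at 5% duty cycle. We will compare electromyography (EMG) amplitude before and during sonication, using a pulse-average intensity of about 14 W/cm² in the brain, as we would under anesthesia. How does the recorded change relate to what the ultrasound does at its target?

An awake animal's EMG contains whatever it does in reaction to the exposure, and in ewes this exposure usually provokes head shaking or sudden movement. Sensation in the scalp or audible pulsing may be responsible, but the cause is unsettled.

Write the recorded change as C = S + M + E, where S is the effect at the target, M comes from reactive movement, and E is random variation. Averaging shrinks E. It cannot remove M, which arrives with the sonication just as S does. In sheep, S is a drop of roughly 5%, so even a modest M could hide or imitate it.

We therefore need an intensity at which reactions stop while S remains measurable. For most ewes this lies near 5 W/cm² in situ. Pigs need their own check, and their own skull transmission estimate, but the same procedure is the place to begin. Expose each pig for about ten seconds, step the intensity down after any reaction, and repeat until it stays undisturbed. Collect that pig's data at the resulting level.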